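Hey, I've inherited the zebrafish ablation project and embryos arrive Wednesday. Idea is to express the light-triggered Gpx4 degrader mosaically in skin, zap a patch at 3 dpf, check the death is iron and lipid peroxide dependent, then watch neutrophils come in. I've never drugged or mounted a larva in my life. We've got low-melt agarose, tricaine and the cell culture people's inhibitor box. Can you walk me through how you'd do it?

I'd use Wednesday's batch to practise mounting and find tolerated drug doses. Mosaics need injecting at the one-cell stage, so unless these come injected, book fresh crosses of a neutrophil reporter contrasting with your degrader's tag.

- Inject 1 nl containing about 20 pg of krt4-driven Tol2 construct and 25 pg transposase mRNA. Raise in darkness in E3 at 28.5°C. At 2 dpf, dechorionate and screen briefly for patches.
- At 3 dpf, bathe ten larvae per group for two hours in vehicle, 5 µM ferrostatin-1 or 100 µM 2,2′-bipyridyl (a membrane-permeable iron chelator) as starting doses, all with 0.1% DMSO. If bipyridyl is toxic, lower the dose or try deferiprone. Deferoxamine penetrates poorly and, even after hours of pretreatment, can leave triggered cells dying while blocking spread to neighbours. This varies between cultures and may not hold in fish, so check with a 100 µM deferoxamine group.
- Anaesthetise in 160 mg/L buffered tricaine. Transfer into 1% low-melt agarose, cooled to about 35°C, in a glass-bottom dish. Nudge larvae onto their sides, against the glass for an inverted microscope. Once set, cover with E3 containing tricaine and drug, and check circulation.
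- Find the lowest light dose that kills expressing cells but spares illuminated non-expressers away from the patch, since burns also attract neutrophils. Include unlit expressers in each drug.
- Map expressers before illumination, since their tag degrades too. Image every two minutes for three hours, scoring neutrophil arrival and cell rupture, with expressers and neighbours counted separately.

Mount with a hair loop to avoid scratches, and nick a few spare tails in each drug to check that neutrophils can still migrate.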